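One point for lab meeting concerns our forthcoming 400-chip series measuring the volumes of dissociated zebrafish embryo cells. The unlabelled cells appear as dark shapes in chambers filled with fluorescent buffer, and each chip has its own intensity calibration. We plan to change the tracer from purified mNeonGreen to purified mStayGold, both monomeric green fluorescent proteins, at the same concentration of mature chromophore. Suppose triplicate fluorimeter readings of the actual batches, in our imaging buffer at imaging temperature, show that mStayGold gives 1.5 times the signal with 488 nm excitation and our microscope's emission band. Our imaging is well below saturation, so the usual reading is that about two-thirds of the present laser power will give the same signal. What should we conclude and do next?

Your measurement depends on how much fluorescent buffer a cell displaces, so the question is whether the new protein changes anything besides photons per unit of laser power.

Published brightness values could mislead because the two proteins have different spectra, but you have measured the actual batches with the relevant excitation, emission band, buffer and temperature. Matching mature chromophore also removes maturation as an explanation. Stronger absorption could make the signal nonlinear with depth, but chambers on the scale of cells absorb very little at ordinary tracer concentrations. Any such absorption in the fluorimeter would probably understate the advantage of the stronger absorber.

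The tracer is also a protein in contact with living cells, and it would distort volumes if it entered them, coated them or drew water out. Both proteins are monomers of similar size, though, so intact membranes should exclude them equally, and their osmotic contribution is tiny beside that of the buffer. Different sticking to cells or chamber walls is conceivable, but nothing here points to it. The cells are unlabelled, so expression, fusion behaviour and a second fluorophore needing the same laser do not come into it.

That leaves the light itself. Below saturation, emission is proportional to excitation, and 1.5 multiplied by two-thirds gives the present signal. The same detected photon count means essentially the same shot noise, while lower illumination should reduce autofluorescence and light stress. Bleaching is unlikely to worsen, since mStayGold is known to be particularly photostable, which is background knowledge and not something your readings show. Finally, each chip has its own calibration, so a modest departure from the predicted brightness will change the intensity scale without biasing the volumes.

None of these possibilities gives a good reason to doubt the usual reading, and I am confident in it. Tell the lab meeting that you will switch to mStayGold at the same chromophore concentration, use about two-thirds of the present laser power, and run the 400 chips with the calibration already planned.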